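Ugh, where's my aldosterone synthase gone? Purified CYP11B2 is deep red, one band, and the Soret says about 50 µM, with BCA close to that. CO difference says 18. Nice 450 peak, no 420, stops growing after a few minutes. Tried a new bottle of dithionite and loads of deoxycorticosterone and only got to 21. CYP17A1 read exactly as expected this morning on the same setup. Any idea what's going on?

Your enzyme is most likely still there, and the CO assay is undercounting it. Dithionite tends to reduce CYP11B enzymes only partly, even with saturating substrate, and anything left ferric gives neither a 450 nor a 420 peak. Agreement between Soret and BCA argues against much apoprotein, while your CYP17A1 result clears the CO supply and instrument.

The quickest check is to record absolute spectra before and after adding CO and dithionite, which should separate three possibilities:

- Incomplete reduction is my best bet, and leaves a ferric Soret near 390 or 417 nm beside the 450 peak. Repeat with 5 mM Cymal-5 in place of substrate. This detergent shifts CYP11B1 to high spin and lets it reduce fully. It may not do the same for CYP11B2, so check that the ferric peak disappears without P420 forming. Failing that, try about 1 µM P450 with deoxycorticosterone, 10 µM adrenodoxin, 0.5 to 1 µM adrenodoxin reductase and 0.2 mM NADPH in CO-saturated buffer. Use a sealed cuvette with glucose, glucose oxidase and catalase to remove oxygen, and add NADPH last.
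- A bound nitrogen ligand could be hindering reduction and CO binding, especially if you eluted with imidazole. Look for a starting Soret near 424 nm and little type I shift with substrate. Desalt into buffer containing glycerol, detergent and deoxycorticosterone, then repeat.
- Dithionite could be bleaching heme during the assay, in which case overall Soret intensity falls without a matching new peak. Add CO first, then the minimum dithionite from a fresh buffered solution, or use the enzymatic reduction above.

To settle the concentration independently, run a pyridine hemochrome assay, using about 34.7 per mM per cm at 557 nm for the reduced form. If it gives around 50 µM, and substrate binding and turnover look normal, use the Soret for routine quantitation and keep the CO spectrum as a P420 check. Saturate the ferric enzyme with deoxycorticosterone (about 400 µM), confirm a full high-spin shift, and use 96 per mM per cm at 393 nm.

I wouldn't remake the prep. Do use the same concentration method across batches, because dividing by 18 instead of 50 would raise your apparent kcat nearly threefold. Keep Cymal-5 out of activity assays, since it may bind like a substrate.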